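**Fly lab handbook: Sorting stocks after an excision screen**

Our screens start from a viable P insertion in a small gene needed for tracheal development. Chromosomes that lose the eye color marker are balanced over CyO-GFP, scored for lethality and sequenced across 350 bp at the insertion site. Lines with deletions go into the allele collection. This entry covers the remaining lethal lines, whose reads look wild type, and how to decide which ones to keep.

1. Hold these stocks, because an indel of a few bases can sit 1–2 kb from a clean site. How often this happens is unknown.
2. Extract DNA from GFP-negative embryos to exclude the balancer.
3. Amplify overlapping fragments spanning the full gene, its promoter and at least 2 kb either side of the site, since our routine amplicon is too short.
4. Sequence them all, because gels hide tiny indels.
5. Sequence the starting insertion stock too, to exclude inherited variants.
6. Repeat the PCR for each new change to rule out polymerase errors.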